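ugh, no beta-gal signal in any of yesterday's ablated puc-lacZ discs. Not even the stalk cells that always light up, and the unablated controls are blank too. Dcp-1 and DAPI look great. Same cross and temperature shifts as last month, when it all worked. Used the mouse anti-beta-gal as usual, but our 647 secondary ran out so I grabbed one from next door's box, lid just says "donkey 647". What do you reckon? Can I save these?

My bet is that the secondary isn't anti-mouse, since "donkey" only names the host. Blank stalk cells with good Dcp-1 point to detection, and the discs are very likely saveable.

Check the tube's full label. If they're mounted, float the coverslip off in PBS, wash three times in PBT, reblock, and add a known anti-mouse at 1:500 for two hours. Use a free channel if possible, especially if 647 mirrors your Dcp-1, which would suggest you grabbed anti-rabbit.

If it really was anti-mouse, either it's gone off or the primary was missed or has died. Reapply a fresh anti-beta-gal aliquot overnight at 4°C, then a trusted secondary. Run a few fresh puc-lacZ stock discs alongside. If only those stain, check your cross's genotype. If neither does, check the far-red imaging settings.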